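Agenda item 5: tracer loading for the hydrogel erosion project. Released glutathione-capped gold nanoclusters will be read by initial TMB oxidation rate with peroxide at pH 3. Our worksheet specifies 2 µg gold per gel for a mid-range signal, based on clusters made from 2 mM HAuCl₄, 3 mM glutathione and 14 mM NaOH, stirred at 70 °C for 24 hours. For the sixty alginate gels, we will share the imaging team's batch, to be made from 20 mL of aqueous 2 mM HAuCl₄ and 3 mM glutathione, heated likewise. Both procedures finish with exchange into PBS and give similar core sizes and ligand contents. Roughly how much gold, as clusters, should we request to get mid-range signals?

Our worksheet gives 120 µg for sixty gels, but that figure really specifies an amount of catalytic activity, and it carries over only if a microgram of the shared batch oxidises TMB as quickly as ours. Similar core sizes give us similar surface area, and similar ligand contents give us similar overall coverage. Exchange into PBS removes leftover reagents from both, so we needn't worry about the synthesis liquor shifting the assay pH.

What those similarities don't establish is the chemical state of the surface gold. Our 14 mM NaOH is about enough to neutralise the acid from the gold salt, its reduction and the glutathione. Without it, the imaging team's reaction will run near pH 2, where glutathione is a poorer reductant. Those conditions favour a small metallic core wrapped in gold(I)-thiolate oligomers. That shell is good for luminescence, but peroxide activation needs accessible gold, and we would expect the more fully reduced clusters made with base to provide it better. Moving finished clusters into PBS is unlikely to rebuild their surfaces.

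So we risk a considerably slower tracer, and an initial-rate readout passes that loss straight into the signal. We can't calculate the factor from the recipes, but an order of magnitude is a reasonable planning estimate. That would mean 20 µg per gel, or 1.2 mg altogether.

Supply shouldn't stop us, since 20 mL at 2 mM contains about 7.9 mg of gold before losses. Nor should tens of micrograms of clusters much disturb gels containing milligrams of alginate.

Let's request about 2 mg of gold as clusters, planning on 20 µg per gel with the rest for standards and losses. Lower activity from the base-free batch seems likely, but tenfold is an estimate that could be off severalfold. Before casting, we should run one TMB dilution series on that batch to calibrate the loading.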